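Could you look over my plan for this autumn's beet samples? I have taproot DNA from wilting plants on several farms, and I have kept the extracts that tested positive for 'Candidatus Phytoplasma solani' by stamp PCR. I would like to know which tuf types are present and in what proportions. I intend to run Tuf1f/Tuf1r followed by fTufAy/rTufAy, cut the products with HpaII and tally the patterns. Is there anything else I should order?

A quick tally could omit nearly half your infections and count tuf-d as tuf-b. Those primers often fail on infected taproots, and HpaII cannot separate these two types.

Order fusAF1, fusAF2, tufBR1 and TaiI. Whenever the 940 bp band is faint or missing, amplify the original extract with fusAF1/tufBR1, then semi-nest with fusAF2/tufBR1. Expect to recover most failures, though this may vary by region. Digest every product separately with HpaII at 37°C and TaiI at 65°C, beside tuf-a, tuf-b and tuf-d references amplified with matching primers.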